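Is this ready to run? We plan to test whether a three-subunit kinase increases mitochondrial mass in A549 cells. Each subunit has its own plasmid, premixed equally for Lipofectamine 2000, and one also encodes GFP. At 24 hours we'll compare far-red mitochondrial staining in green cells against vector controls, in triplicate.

**Best answer:** You are assigning cells a status that you haven't observed. When delivery is patchy, that files the missed cells in the wrong group. Neuroanatomists meet this when tracer injections miss early-born neurons, which then get classed by default as projecting elsewhere.

Here, green cells lacking a subunit would count as having the kinase, so you would underestimate its effect.

Change the labelling first. Despite taking up thousands of copies, only about half of expressing cells in this system show all three plasmids. The cause is unknown, and extra DNA doesn't help. Give each plasmid a distinct reporter, avoiding far-red. Compensate with single transfections, set each threshold on a mix lacking that plasmid, and measure staining in triple-positive live singlets.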